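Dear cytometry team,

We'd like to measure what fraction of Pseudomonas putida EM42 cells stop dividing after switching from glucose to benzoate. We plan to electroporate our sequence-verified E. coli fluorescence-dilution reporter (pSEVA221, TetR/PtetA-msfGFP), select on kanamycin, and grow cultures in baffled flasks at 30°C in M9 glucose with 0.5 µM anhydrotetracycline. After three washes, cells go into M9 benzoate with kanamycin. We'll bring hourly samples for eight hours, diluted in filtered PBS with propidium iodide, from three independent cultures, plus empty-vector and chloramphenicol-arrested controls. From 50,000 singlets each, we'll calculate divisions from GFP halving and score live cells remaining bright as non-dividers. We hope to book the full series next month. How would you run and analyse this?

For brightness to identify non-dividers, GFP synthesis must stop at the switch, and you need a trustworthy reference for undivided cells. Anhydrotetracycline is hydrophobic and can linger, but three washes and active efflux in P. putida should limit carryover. But does removing inducer silence this cassette in EM42? That requires enough TetR to cover the operators, and the balance between repressor supply and promoter strength was established in E. coli. Neither a correct sequence nor a broad-host-range backbone guarantees it in another species. Tet designs can work in P. putida, but results vary between constructs and labs, so yours needs checking.

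If repression fails, growing cells will replace GFP as fast as they dilute it. They would stay bright and be scored as non-dividers, and no background subtraction could recover their divisions. Your controls would not expose this, because the empty vector has no GFP and arrested cells are expected to stay bright anyway.

Before booking, I would run this exact plasmid in EM42 and E. coli with zero and 0.5 µM anhydrotetracycline, sampling at zero, one and two hours alongside empty vector. If never-induced EM42 is about as bright as induced EM42, the regulator needs replacing. If the peaks separate well, confirm that GFP halves as cell counts double after washout, and then book the series.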